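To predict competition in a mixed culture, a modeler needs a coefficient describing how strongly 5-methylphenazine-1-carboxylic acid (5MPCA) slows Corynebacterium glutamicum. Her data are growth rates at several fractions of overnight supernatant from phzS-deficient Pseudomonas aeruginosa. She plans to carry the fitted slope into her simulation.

To first order, inhibition equals f(kC + B), where f is filtrate fraction, C is 5MPCA concentration, k is potency and B is background inhibition. Disabling phzS can leave C near zero, making her slope merely B. Labs report differing outcomes, so measure C by LC-MS.

To raise C, grow Escherichia coli expressing phzA-G, phzM and late-frameshifted phzS at 30 °C, under selection the target tolerates. To raise k, add 5 mM dithiothreitol before use. Subtracting the matched empty-vector slope then estimates kC for the reduced mixture, including its red derivatives.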